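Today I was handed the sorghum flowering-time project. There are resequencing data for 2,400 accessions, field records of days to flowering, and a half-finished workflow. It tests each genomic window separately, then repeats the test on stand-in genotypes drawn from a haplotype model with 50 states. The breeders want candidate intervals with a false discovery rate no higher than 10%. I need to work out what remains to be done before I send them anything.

The usual route is to accept these hidden Markov knockoffs and trust the target, but with marginal tests they can let too many false windows through. Keeping 50 states or discarding rare alleles won't guarantee control. The evidence comes from simulated human data, so I need to check sorghum myself.

I'll start with sequential regression, which is the safer choice for this score. I'll cluster nearly inseparable variants, fit each dosage on correlated neighbors outside its cluster and their earlier knockoffs, and add reshuffled residuals to the predictions. I want five jointly generated sets. Every version gets the same −log10(p) score, with ancestry components included because knockoffs won't remove population structure.

My margin will be a window's best score less the median of the remainder. I'll retain real winners at the lowest margin cutoff where (1 + knockoff wins)/(5 × max(1, real wins)) is at most 0.10.

Most importantly, I must test generator and score as a pair. I'll plant realistic effects in hundreds of simulated traits on these accessions and average the proportion of selections missing every planted variant, scoring empty runs as zero. The breeders will get that figure too.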